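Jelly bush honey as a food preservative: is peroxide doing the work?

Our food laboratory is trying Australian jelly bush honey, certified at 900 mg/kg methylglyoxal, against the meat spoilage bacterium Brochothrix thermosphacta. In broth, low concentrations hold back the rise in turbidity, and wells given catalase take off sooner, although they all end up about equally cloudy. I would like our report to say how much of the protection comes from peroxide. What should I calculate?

You need one more pair of treatments first. Catalase can weaken inhibition by methylglyoxal (MGO) itself, so earlier growth in an MGO-rich honey does not by itself demonstrate peroxide activity. The evidence is limited, and you will have to check it for your organism.

Add 900 mg/kg MGO to artificial honey and dilute it exactly like the jelly bush, with and without catalase. Include broth, catalase-only and sugar-only wells. Follow growth for 24 hours, because final turbidity hides a longer lag.

Note when each well reaches 10% of the untreated maximum blank-corrected reading, setting aside those that never do. Its delay is that time minus the time for broth with the same catalase treatment. Work out the hours catalase saves in real honey, P, and in the MGO mixture, R. Dividing P − R and P by the honey's delay without catalase gives rough lower and upper limits for peroxide's share.

If P is not clearly above R, write that peroxide involvement was not demonstrated. These limits are unvalidated, so assay peroxide in the diluted honey too.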